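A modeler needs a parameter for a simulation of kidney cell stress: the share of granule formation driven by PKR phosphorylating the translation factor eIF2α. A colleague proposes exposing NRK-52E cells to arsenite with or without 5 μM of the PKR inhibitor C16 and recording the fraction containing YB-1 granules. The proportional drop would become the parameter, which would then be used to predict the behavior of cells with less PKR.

A granule count arises from two stages: eIF2α phosphorylation stalls translation, and the released mRNA then clusters with proteins. Write this schematically as G = A × f(P), where G is the granule-positive fraction, P is phosphorylation, and A is the capacity to assemble granules.

Dividing treated by control gives:

G(drug)/G(vehicle) = [A(drug)/A(vehicle)] × [f(P with drug)/f(P with vehicle)].

The proposed parameter assumes that the first bracket equals one. But in NRK-52E cells, 5 μM C16 blocks granules without lowering P. The loss therefore belongs to the first bracket, and the model would assign it to the second.

C16 also drives the nuclear proteins HuR and TIA-1 into the cytoplasm there. Whether they keep mRNA soluble or merely accompany the block is unsettled.

To separate the terms, measure both G and phosphorylated over total eIF2α under vehicle, C16, arsenite and the combination. Track relocation as a drug-induced decrease in mean nuclear divided by mean cytoplasmic HuR intensity. If G falls while P holds, discard the inhibitor-based estimate regardless of HuR. Fit a PKR term only after measuring G and P in genetically depleted cells.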